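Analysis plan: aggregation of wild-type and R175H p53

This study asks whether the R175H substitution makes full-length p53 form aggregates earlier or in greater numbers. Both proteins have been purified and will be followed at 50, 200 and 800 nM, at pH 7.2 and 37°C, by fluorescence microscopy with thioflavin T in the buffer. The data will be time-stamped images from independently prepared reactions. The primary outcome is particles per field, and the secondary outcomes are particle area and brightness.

The comparison depends most on the dye concentration. ThT at 10 µM can hold back aggregation of dilute p53, so a conventional 20 µM assay could understate both proteins' aggregation. We will not assume that the 5 µM used for endpoint staining is harmless either.

1. We will filter the ThT stock and then determine its concentration by absorbance. Every condition will provisionally receive 1 µM, which makes individual aggregates visible without significant interference. Dye will not be scaled to protein.

2. Support for this value is narrow, and no safe ceiling or correction factor is known. We will therefore incubate each variant with 0, 0.5, 1, 5 and 10 µM ThT at the lowest protein concentration giving measurable aggregation. All reactions will be adjusted to 10 µM just before endpoint imaging, so that unequal staining cannot mask suppression. We will select the lowest concentration that supports live detection and agrees with dye-free growth in count, area and intensity for both variants.

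3. Reactions will proceed in droplets of about 30 µL, clear of the walls of a sealed, humidified glass-bottomed chamber. We will revisit fixed fields, avoiding the losses caused by transferring sticky particles.

4. A pilot lasting up to 72 hours will set the duration. Differences may take many hours to emerge, and the 50 nM samples will run for at least a day.

5. Each image will average 50 frames of 50 ms, and particles will be located after bandpass filtering. Corrected intensity will be Σ(I − B)/B over a particle's pixels, where I is pixel intensity and B is background. Weak signals will prompt better imaging before more dye.

6. Variants will be compared at matched times and protein concentrations. Any conversion to mass will use initial minus measured soluble protein. Particles below the solubility limit will be analyzed separately as possible soluble oligomers.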